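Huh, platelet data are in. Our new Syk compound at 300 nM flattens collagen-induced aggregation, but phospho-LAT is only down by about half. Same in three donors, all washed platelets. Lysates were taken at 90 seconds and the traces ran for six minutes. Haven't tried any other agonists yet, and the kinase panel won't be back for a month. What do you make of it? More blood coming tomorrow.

My best bet is that partial Syk inhibition is enough. Collagen aggregation depends heavily on released ADP and thromboxane, so halving the signal can drop it below threshold. Alternatively, the blot may understate inhibition because of basal phosphorylation or timing, or the compound may also hit something downstream, such as thromboxane synthesis.

Tomorrow, prioritize other agonists at 300 nM compound. Try CRP-XL (around 1 µg/mL, depending on batch) or convulxin for GPVI, then thrombin at 0.1 U/mL and U46619 at 1 µM. A selective Syk inhibitor should block GPVI and largely spare the others. Add arachidonic acid, titrated on vehicle platelets: losing that response while U46619 survives points to COX-1 or thromboxane synthase. If everything fails, suspect raised cyclic nucleotides, integrin blockade or platelet damage.

Next, titrate from 10 nM to 3 µM against your usual collagen, and try 300 nM against 10 µg/mL or more. Recovery with stronger collagen would fit a threshold effect.

For blots, lyse at 0, 30, 90 and 300 seconds with eptifibatide, apyrase and indomethacin present to remove feedback. Probe LAT, Syk pY525/526 and Syk pY352. The last is largely Src dependent, so losing it suggests an upstream hit. Include 1 µM PRT-060318 as a benchmark if you have it, and repeat vehicle collagen last, because washed platelets fade.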